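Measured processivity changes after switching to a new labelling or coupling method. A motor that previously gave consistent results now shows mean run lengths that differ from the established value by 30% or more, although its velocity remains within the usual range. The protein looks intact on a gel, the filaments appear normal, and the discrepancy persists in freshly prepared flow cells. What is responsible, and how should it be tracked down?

The likeliest cause is that the new method changes how long you can follow a motor, or how many motors each spot contains. Both alter run length while sparing velocity, and the direction of the change narrows it down.

If runs are shorter, consider these in order:

- The new dye may bleach or blink sooner, cutting tracks short. Measure its lifetime on immobilised motors under the same illumination, then use lower power and fresh oxygen scavenger with Trolox.
- The label or chemistry may weaken filament binding, especially if it modifies lysines or adds negative charge near the heads. Reduce the labelling ratio or move to a site-specific tail tag.

If runs are longer, consider these instead:

- Streptavidin, antibodies, quantum dots or beads may collect several motors, which a denaturing gel won't reveal. Check bleaching steps or mass photometry, and couple with the carrier in large excess. For beads, dilute until under about 20% move.
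- A brighter, more stable label may reveal runs that were previously cut short, in which case the new value is better.
- A bulky cargo diffuses away slowly and lets the motor rebind unseen, while a positively charged one can hold it near the filament. Adding 50 mM KCl often reduces both effects, and a small, neutral label avoids them.

For the quickest diagnosis, run old and new preparations on the same day, alongside old-style motor taken through the new procedure without reagent to reveal handling damage. Image each at two illumination doses about threefold apart, keeping the frame rate fixed. Dependence on dose points to photophysics, while dependence on coupling ratio, or brighter spots running farther, points to multiple motors. If neither matters, test salt and cargo size.

Fit a few hundred runs per condition with the same minimum cutoff, accounting for those that reach filament ends. If the difference survives, return to the old method or give the new construct its own baseline.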